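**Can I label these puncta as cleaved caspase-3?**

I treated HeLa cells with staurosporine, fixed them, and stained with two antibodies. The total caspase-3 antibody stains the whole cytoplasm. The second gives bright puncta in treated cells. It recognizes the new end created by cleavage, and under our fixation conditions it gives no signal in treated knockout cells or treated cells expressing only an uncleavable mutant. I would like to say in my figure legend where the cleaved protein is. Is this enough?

**Best answer:** Yes, you can label them that way. Trouble arises when cleavage is inferred from a structure that stains for total protein but fails to stain for the precursor. A precursor whose epitope is covered looks just the same, so that argument needs control cells lacking the cleaved form. Your second antibody binds the cleaved end itself, and you have validated it in fixed cells. Your assignment therefore rests on a positive signal. Image treated and untreated cells with matching settings, and report that the puncta contain cleaved caspase-3.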